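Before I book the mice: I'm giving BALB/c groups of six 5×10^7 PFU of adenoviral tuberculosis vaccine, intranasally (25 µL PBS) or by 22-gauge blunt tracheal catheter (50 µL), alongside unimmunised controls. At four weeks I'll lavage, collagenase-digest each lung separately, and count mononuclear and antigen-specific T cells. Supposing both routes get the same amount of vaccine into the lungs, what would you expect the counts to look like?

Let's put the same lung dose under both routes and ask what else differs. The catheter group gets an instrument in the trachea and twice the liquid, while the unimmunised controls get neither, so any procedural inflammation won't subtract out. But to mislead us, it would have to last four weeks and rival the response to an adenoviral vector. Irritation from a careful intubation and 50 µL of saline should settle within days, and it cannot itself generate T cells specific for a tuberculosis antigen. Any extra adjuvant effect should be small beside that of the vector. A PBS catheter group would document this, but I'd expect it to resemble the untreated mice.

Then we have distribution. A catheter placed too deeply can favour one bronchus, so equal total doses needn't mean equal doses on each side. The right lung is also larger. That could matter considerably if we sampled only one side, but we're digesting both, so we can add them for each mouse and keep the individual values to spot uneven delivery. Lavage removes airway cells first, so we should keep its volume consistent and count that compartment too.

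With equal lung delivery, then, we'd expect broadly similar totals by the two routes. Both should have more mononuclear cells than the controls and substantial antigen-specific T cell populations in lavage and tissue, while the controls have resident mononuclear cells but essentially background antigen-specific counts. The catheter mice may vary more between left and right. In practice, some of a 25 µL intranasal dose stays in the nose or is swallowed, so if the catheter group comes out clearly higher, we'd first suspect greater or deeper vaccine delivery, well ahead of lingering injury.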